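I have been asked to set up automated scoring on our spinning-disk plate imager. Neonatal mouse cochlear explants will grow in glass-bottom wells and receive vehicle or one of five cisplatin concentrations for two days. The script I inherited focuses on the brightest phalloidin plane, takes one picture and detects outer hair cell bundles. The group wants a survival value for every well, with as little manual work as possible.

My first question is whether each object the script detects is a cell. After cisplatin, some will be decapitated remnants, with a bundle still at the surface and no body attached. Even a perfect bundle detector would score these as survivors. The information I need lies below the plane being photographed, so the acquisition has to change.

1. I will label every well, including vehicle wells, for myosin VIIa alongside phalloidin.
2. I will place 220 μm windows 20% of the way from each end of each explant and analyze the two positions separately.
3. I will replace the single picture with a stack running from the bundle tips through the cell bodies.
4. I will make the script accept a bundle only when it can follow it into a labeled body through consecutive planes. This is the essential change. Overlap in a projection is insufficient, since the body might belong to the next cell.
5. I will export three tallies: bundles with bodies, bundles alone and bodies alone. Only the first counts as intact. The third gets its own column because those cells may be damaged but alive.
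6. I will check the assignments by eye in coded stacks from each concentration.
7. For each well and position, I will calculate 100 × intact count / mean vehicle intact count, then average by concentration.

I also want d, the fraction of bundles with no body. It connects the old output to the new: intact survival = bundle-based survival × (1 − treated d) / (1 − vehicle d).

I expect d to be several percent at around 5 μM, but that expectation rests on little evidence and may not hold across the series. A double-labeled pilot plate will tell me. My report will describe these cells as intact at fixation, since the images cannot establish that they function.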